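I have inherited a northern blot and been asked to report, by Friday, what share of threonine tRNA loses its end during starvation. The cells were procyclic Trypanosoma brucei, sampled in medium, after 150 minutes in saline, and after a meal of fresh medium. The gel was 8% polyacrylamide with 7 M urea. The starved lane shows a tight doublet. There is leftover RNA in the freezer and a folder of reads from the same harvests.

My instinct is to label the bottom band as shortened, but that would probably give me the complement of the right answer. In this organism and gel, threonine tRNA missing its CCA runs above the mature molecule, although it is three nucleotides shorter. I need evidence about the 3′ ends, and a ladder cannot supply it.

I will deacylate the leftover RNA, split it, and give one portion CCA-adding enzyme. If the top band is tailless, it should drop to the mature position as it gains nucleotides. The portion without enzyme also checks charging, since a charged band would not survive the alkali. I will reprobe for leader and trailer to exclude a precursor.

Then I will tally complete, partial and absent tails in the reads, making sure the aligner has not clipped the nongenomic CCA. I only expect the trend to match, given library bias.

If the enzyme test, reads and disappearance after feeding all agree, I will report top / (top + bottom), leaving any half-length fragment out.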